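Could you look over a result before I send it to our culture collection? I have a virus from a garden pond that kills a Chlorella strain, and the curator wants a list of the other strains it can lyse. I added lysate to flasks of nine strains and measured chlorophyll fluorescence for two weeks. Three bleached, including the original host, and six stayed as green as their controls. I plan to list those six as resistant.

Before listing them, test all nine strains both in liquid and by spotting lysate on cells embedded in soft agarose. Use the same lysate, starter cultures, light and temperature. A strain that stays green in a flask can still clear on a plate, and occasionally the reverse happens, so more flasks will not settle this. In Ostreococcus, liquid can miss roughly half the plate positives on less susceptible hosts. Your paired tests will show whether Chlorella has a similar gap. Report each format separately, and label double negatives "no detected lysis".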